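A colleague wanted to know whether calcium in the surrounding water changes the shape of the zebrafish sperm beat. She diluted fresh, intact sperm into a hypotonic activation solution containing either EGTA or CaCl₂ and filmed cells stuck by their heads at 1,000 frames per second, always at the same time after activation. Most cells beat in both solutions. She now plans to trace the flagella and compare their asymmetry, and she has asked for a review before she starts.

Her plan is sound, and she can use the films she has.

Calcium comparisons in zebrafish need extra preparation when the sperm have been stripped with detergent and restarted with added ATP. In that setting, more ATP quickens the beat but starts fewer cells, particularly in high calcium, so ATP has to be titrated in the calcium solution from about 50 µM. Her sperm are intact and run on their own ATP. There is no added ATP to adjust, and both groups are beating. She should go ahead as follows.

1. Count beating and still cells in each solution, and keep that fraction separate from beat frequency.
2. Select cells whose heads are fixed and whose flagella move freely and stay in focus. Apply the same criteria to both groups.
3. Calculate each cell's frequency by dividing the frame rate by the number of frames per cycle. Her fast recording suits intact sperm, which beat far more rapidly than stripped ones.
4. Trace each flagellum in at least five frames spread across one complete cycle.
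5. Measure the tangent angle θ along the arc length s, pool the frames for that cell, and fit θ(s) = κs + b. Take |κ| as its asymmetry. This uses the whole traced length, so it can reveal differences that a curvature ratio at one position misses.
6. Check that the residuals oscillate evenly about zero. If they are skewed, analyze regions of the flagellum separately.
7. Compare |κ| between the solutions, keeping track of which male supplied each cell, and report it with frequency and the fraction beating.

She should describe the result as the effect of external calcium, since an intact membrane separates the bath from the axoneme. That is the question she set out to answer.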